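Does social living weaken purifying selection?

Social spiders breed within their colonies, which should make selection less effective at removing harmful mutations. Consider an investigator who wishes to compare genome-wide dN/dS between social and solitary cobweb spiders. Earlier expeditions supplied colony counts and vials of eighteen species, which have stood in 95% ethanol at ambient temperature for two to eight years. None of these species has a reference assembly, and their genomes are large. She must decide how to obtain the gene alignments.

The existing vials should be tried as a source of transcriptomes. It is natural to suppose that warm storage leaves RNA for only a few dozen genes, but that guess can be a hundredfold too low. Dehydration probably slows degradation, and transcripts can be rebuilt from overlapping fragments. A sensible planning figure is a few thousand shared single-copy genes, with BUSCO recovery near 90%. By contrast, new expeditions cost seasons, capture samples only chosen loci, and shotgun sequencing yields mostly noncoding DNA.

Work begins with a small pilot that includes the eight-year-old material. One individual per species is blotted dry and ground whole in a tube over liquid nitrogen, while another is retained as a voucher. Total RNA is extracted in 900 µl of TRIzol, with 8 µl of glycogen as a carrier and larger volumes for large bodies. The best extracts are chosen on a Bioanalyzer Pico chip by their entire size distribution, since the natural cleavage of many arthropods' 28S rRNA makes integrity scores unreliable.

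Next, cDNA is synthesized and amplified by a low-input protocol and converted into Nextera XT libraries. A two-sided bead cleanup isolates fragments of 500–700 bp for 250 bp paired-end sequencing.

Reads are assembled with Trinity or rnaSPAdes, redundancy is reduced with CD-HIT at 90% identity, and coding regions are predicted from the longest transcripts. Once prey and microbial sequences are excluded, orthologs are assigned with HaMStR against curated arachnid OrthoDB groups at an E-value below 1e-20 and compared with de novo OMA groups. Their codon alignments are the input for estimating dN/dS.

A high BUSCO total may conceal partial genes, so the pilot should report complete and fragmented counts and any 3′ bias. Subsampling reads shows whether deeper sequencing would help. How often specimens fail is unknown, which makes spares advisable. Repeated failure in a species justifies turning to DNA or fresh animals.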